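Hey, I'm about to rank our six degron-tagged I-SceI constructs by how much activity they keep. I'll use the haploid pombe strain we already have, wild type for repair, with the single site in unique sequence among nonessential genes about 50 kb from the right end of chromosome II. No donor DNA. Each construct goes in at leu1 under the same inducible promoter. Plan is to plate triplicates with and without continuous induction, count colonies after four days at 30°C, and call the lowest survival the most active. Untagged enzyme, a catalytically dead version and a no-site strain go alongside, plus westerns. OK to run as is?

Your controls cover most of the ordinary problems. The dead enzyme and no-site strain expose toxicity unrelated to the intended cut, the shared locus and promoter limit expression differences, and the westerns show abundance. What I need to convince myself of is that more cutting means fewer colonies.

At an internal site, that would be reasonable. A haploid with no donor has no intact template once both sisters are cut, and precise rejoining just restores the target, so survivors are mostly rare cells that have mutated it. Here, though, the break is close to a chromosome end, and the piece beyond it is dispensable. A cell needn't rejoin the break at all if it can stabilize the remaining end.

Does unique sequence rule that out? It prevents immediate recombination with another copy, but resection can expose other sequences, and the neighboring genes are nonessential, so considerable DNA can be lost before anything vital goes. That leaves time for rescue by recombination with another chromosome end or by telomere addition. Either would remove the site permanently, and a fully cut cell could then form a colony. I can't predict how often that happens here, but it is a real risk that even untagged enzyme kills too little to separate six constructs. If killing is efficient instead, four days of induction could bring moderate and strong enzymes to the same survival floor. In both cases, counts would mostly reflect how cells escape, and your controls would reveal a poor range without fixing it.

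So I wouldn't rank on these plates as planned. Keep the strains and controls, but induce in liquid and follow loss of the intact site by qPCR across it, normalized to a locus far from the chromosome end. Run untagged enzyme first to find time points before cutting plateaus, then rank the six by their rate of site loss in that window.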